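After a night in bafilomycin, a protein normally destroyed in lysosomes can turn up in the Golgi. The drug is added to stop digestion, but probably stalls Golgi exit too, disguising the protein's usual route.

Similarly, guanidine is given to yeast to inhibit the chaperone Hsp104, yet at room temperature the standard dose can prevent colonies from forming, possibly by affecting sterol synthesis. An inhibitor's selectivity holds only under particular conditions.

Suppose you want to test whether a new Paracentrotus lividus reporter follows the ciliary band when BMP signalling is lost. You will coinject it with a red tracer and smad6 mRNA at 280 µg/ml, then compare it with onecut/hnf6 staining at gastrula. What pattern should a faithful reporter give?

A prediction based on the inhibitor's nominal target omits whatever else these conditions disable. Here the condition is dose, rather than duration or temperature, and the additional casualty is the Nodal response, probably because it uses related Smads. Nodal represses band identity ventrally, so anyone expecting only dorsal spread could discard a good reporter as leaky.

Above about 220 µg/ml, expect onecut/hnf6 throughout the ectoderm, and reporter activity in any ectoderm carrying the construct. The dorsal-only expansion of BMP knockdown belongs to doses below about 180. To obtain it:

1. Inject 100, 150, 200 and 280 µg/ml at constant volume.
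2. Stain swimming blastulae for the Nodal target chordin.
3. Stain gastrulae for dorsal msx and onecut/hnf6.
4. Test the reporter where chordin survives and msx is suppressed.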